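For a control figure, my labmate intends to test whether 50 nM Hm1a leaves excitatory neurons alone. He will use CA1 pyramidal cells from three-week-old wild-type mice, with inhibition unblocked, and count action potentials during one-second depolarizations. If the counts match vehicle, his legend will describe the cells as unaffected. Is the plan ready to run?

Not yet, because those counts can hold steady while Hm1a makes pyramidal cells easier to fire synaptically. My money is on its small threshold drop pushing borderline inputs over the edge.

He should tune Schaffer collateral stimulation to about five spikes per ten shocks at 1 Hz, lock the intensity, and recount in the drug. He should also measure threshold before and after, using 10 ms rheobase pulses and a 10 mV/ms criterion. The word "unaffected" stays out of the legend unless both measures match time-matched vehicle across cells.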